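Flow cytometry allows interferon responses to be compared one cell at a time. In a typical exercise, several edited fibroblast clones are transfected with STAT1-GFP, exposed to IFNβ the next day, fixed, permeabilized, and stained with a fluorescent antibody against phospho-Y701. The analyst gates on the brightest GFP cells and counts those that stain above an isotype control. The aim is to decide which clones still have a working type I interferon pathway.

A quick count could pass a defective clone as normal. Excess STAT1 can acquire Y701 phosphorylation without receptor signaling, and the bright gate selects the cells with the greatest excess. An isotype control cannot expose this, because the antibody is detecting real phosphorylation.

Whenever possible, classify the clones by staining endogenous STAT1 in untransfected cultures. If the fusion is required, prepare untreated and treated tubes of every clone, the parental line, and a verified IFNAR1 knockout. Include untransfected and GFP-only cultures, since GFP-negative neighbors may have encountered secreted interferon.

Within matched GFP intervals, divide background-corrected phospho-Y701 fluorescence by total STAT1 staining, then divide the treated value by the untreated value. Seek near-endogenous expression at which parental induction is well above one, while the knockout stains weakly and stays near one. Staining that increases with STAT1-GFP in the knockout points to overexpression. Staining in GFP-only cultures that requires IFNAR1 points to secreted interferon.

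The evidence for this artifact is sparse and comes from blots, and some cell systems lack it. Your controls must establish whether dimmer cells give a valid readout.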